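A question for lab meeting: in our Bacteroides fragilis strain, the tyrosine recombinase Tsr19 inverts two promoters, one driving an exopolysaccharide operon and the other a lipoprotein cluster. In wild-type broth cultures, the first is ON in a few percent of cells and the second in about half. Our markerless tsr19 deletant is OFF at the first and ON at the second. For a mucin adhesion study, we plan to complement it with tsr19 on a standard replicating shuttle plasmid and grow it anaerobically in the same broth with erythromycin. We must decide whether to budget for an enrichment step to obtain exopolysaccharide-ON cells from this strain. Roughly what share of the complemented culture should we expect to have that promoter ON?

Your deletant is frozen with the exopolysaccharide promoter OFF, so the complemented cells will all start there. The tempting expectation is that restoring Tsr19 restores the wild-type few percent, but that depends on why the wild-type figure is low.

A recombinase acting on inverted repeats can generally flip the segment both ways. Without a directional bias or selection, frequent flipping brings a population toward half ON. Your lipoprotein promoter sits about there, which fits rapid exchange. The exopolysaccharide promoter could be a poorer substrate that flips rarely, so that its share reflects the founding cell's orientation and any modest growth cost of being ON.

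A replicating shuttle plasmid changes that balance. It supplies several copies of tsr19, outside its normal chromosomal setting, so I would expect more enzyme and faster inversion. Once flipping outpaces growth differences, both ancestry and a modest cost lose their influence. The growth from a transconjugant colony to your working culture provides dozens of generations for this to happen.

The strongest objection is that the site might intrinsically favour OFF, in which case extra enzyme would only reach the same low share sooner. Nothing you describe establishes such a bias, though, and it would need some asymmetry in the site or an accessory factor. Plasmid loss should be minor under erythromycin, and I see no particular reason for the antibiotic to favour either orientation. The lipoprotein promoter starting ON should not matter, because it is a separate switch.

My forecast is that roughly 40 percent will be ON, plausibly 25 to 55, so I would not budget for enrichment. Check the share once by orientation-specific quantitative PCR before the adhesion work, sampling whole culture because exopolysaccharide producers may pellet poorly. I put the chance of a result well above wild type at about three in four, with less confidence in the exact percentage, since it rests on inferred switching rates.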